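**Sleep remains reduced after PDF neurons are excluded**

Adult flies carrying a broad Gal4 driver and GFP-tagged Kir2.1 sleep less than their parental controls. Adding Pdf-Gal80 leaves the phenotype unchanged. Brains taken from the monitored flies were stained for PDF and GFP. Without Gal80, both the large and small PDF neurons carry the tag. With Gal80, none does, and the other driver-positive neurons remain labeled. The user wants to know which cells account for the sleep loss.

**Likely explanation:** Silencing neurons outside the PDF group is enough to reduce sleep.

**Reasoning:** A phenotype that survives Gal80 can mislead when the line makes too little repressor for the driver in the cells being excluded. Those cells then keep expressing the effector, even though the Gal80 bears their marker's name. In that situation, it is worth trying a line made from another gene that they express.

The staining rules out that concern as far as the tag can be detected. It examines the silencing channel itself, under the experimental driver, in the animals whose sleep was scored. Both PDF classes lose the channel, and the labeling elsewhere shows that the stain worked and the targets still express it.

**Action:** Continue with Pdf-Gal80. There is no reason to screen replacement promoters. Analyze sleep in the usual way, comparing the genotypes with and without Gal80 against both parents, and present the brain images alongside. Report that the phenotype does not require silencing of the PDF neurons, then use narrower drivers to locate the responsible cells.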